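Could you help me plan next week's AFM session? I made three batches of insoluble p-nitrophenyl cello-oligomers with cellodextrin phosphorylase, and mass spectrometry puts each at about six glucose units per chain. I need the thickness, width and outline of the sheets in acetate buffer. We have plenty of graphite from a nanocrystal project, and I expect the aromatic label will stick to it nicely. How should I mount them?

Use freshly cleaved, untreated mica for all three batches. Graphite tends to give soft, round, poorly tracked features instead of rigid sheets, yet both stand roughly 4 nm high, so a believable thickness cannot vouch for the outline.

Spread 60 µL of a 4 mg/mL aqueous suspension over 1 cm², air-dry for 16 hours, rinse with water, and rehydrate in 50 mM sodium acetate, pH 5.0. Tap gently and measure isolated sheets. Evidence is limited and never-dried deposition is untested, so report dimensions as those of mica-bound, dried and rehydrated particles.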